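Pulldowns are meant to locate a binding site: delete the right domain, and less partner should come down. I read that with talin more can come down instead, possibly because the deletion opens the folded-back protein and reveals other sites.

I also read about displaying receptors on yeast. Keeping a short hydrophobic tail can make a construct look hopeless, probably through aggregation, while removing it improves display.

What I take from both is that the remainder may have abilities that another piece conceals.

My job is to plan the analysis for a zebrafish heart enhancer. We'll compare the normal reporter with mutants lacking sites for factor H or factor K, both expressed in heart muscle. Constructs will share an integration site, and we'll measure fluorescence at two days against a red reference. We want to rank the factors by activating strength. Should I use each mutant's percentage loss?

Percentage loss assumes, as the pulldown does, that the other parts carry on unchanged. But K's sites could be the hydrophobic tail of my H mutant, suppressing an enhancer that could otherwise work. I'd rank H as a strong activator and K as a weak one, perhaps both wrongly. A fly enhancer behaves this way, though fish need checking. Unlike talin, mine might need two removals to show the hidden activity.

Sites whose loss abolishes expression may be blocking a repressor that looks inert or mildly activating alone. I'll request the double mutant and calculate two normalized differences: K mutant minus normal, and double minus H mutant. If H's mutation darkens the heart, a first difference near zero or slightly negative and a clearly positive second would indicate counter-repression. Without the double, I'll report both roles as unresolved.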